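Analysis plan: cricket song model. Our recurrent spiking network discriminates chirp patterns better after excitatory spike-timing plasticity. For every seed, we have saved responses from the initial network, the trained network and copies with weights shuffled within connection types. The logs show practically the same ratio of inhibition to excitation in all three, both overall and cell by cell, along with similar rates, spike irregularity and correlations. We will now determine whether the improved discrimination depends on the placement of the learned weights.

The shuffled copies will serve as our control. An untrained network with rescaled inhibition would be needed if learning had moved the balance, or if shuffling had pushed activity into a different regime. Our logs show that neither happened, so rescaling would add little.

With plasticity disabled, we will train a separate classifier on each network and report the held-out accuracy lost through shuffling, with a confidence interval over seeds. A consistent fall toward the initial score will count as evidence that weight placement contributes to discriminating these chirps.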